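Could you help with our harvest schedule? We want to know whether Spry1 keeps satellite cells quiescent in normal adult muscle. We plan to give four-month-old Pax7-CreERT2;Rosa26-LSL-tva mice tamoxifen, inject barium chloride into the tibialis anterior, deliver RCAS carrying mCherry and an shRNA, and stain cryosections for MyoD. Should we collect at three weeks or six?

Both dates follow a step that rouses the cells whose rest you want to study, presumably to suit the vector. When a tool favors one state, it is easy to assume that it needs that state, and to sacrifice the question for efficiency. Barium chloride supplies dividing cells for RCAS, but injury starts activation signaling within half an hour. At either date, you could mistake a failure to return to quiescence for a failure to maintain it.

You may not need the injury. Repeated intravenous RCAS can label enough satellite cells in intact muscle to score a knockdown. Starting three days after tamoxifen, give concentrated virus by tail vein on three consecutive days. Results are mixed between labs, so first measure the labeled share of Pax7+ cells in a pilot, with TVA-negative mice for background.

If labeling is adequate, collect three weeks after the last dose and fix immediately. With a scrambled hairpin, labeled single cells should be over 95% Pax7+ and under 5% MyoD+. Against that baseline, look for more MyoD and more labeled fibers per labeled single cell.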